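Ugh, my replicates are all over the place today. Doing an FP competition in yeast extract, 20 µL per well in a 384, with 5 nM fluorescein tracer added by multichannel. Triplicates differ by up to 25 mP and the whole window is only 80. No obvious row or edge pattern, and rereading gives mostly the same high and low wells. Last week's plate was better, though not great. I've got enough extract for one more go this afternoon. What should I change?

My best bet is uneven tracer delivery or mixing, with bubbles and extract debris next. Since the same wells stay high or low on rereading, the problem is mostly in the wells. Yeast extract contributes its own polarized background, so a well that gets less tracer can read higher even when binding is identical.

Before using more extract, spin today's plate at 1,000 × g for a minute, reread it, and plot mP against total intensity (parallel plus twice perpendicular). If the high mP wells are dim, suspect tracer delivery. If they're unusually bright, suspect scattering debris. If spinning tightens the replicates, it was probably bubbles or uneven menisci, and if shaking and another 20 minutes helps, it was mixing or equilibration.

This afternoon, I'd cover all of these together. Clear the extract at top speed in a cold microfuge for 15 minutes, avoiding the pellet and lipid layer. Add tracer to the whole batch, with 0.01% Tween 20 if your interaction tolerates it, saving some extract for blanks. Combine this mix with each competitor concentration in a tube, about 75 µL per triplicate with DMSO matched, then reverse pipette 20 µL per well. Seal, spin and leave it dark at room temperature for 30 to 60 minutes, then read twice, 15 minutes apart, to check that it has settled.

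Include tracer-free extract blanks and subtract them from each channel before calculating mP. If today's wells aren't at least five times brighter than such a blank, try 10 to 15 nM tracer, provided the window holds up.

Run six wells each of no competitor and saturating competitor before committing the rest. A standard deviation of 5 mP or less is fine for your window. If they still scatter, compare tracer in buffer. Noise there points to the plate or dispensing, while tight buffer wells mean you should filter the extract or dilute it as far as binding allows.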